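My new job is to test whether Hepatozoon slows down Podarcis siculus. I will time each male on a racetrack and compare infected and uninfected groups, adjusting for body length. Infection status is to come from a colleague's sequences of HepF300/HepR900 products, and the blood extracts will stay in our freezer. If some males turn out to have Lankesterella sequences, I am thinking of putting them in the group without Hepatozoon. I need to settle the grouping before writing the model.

A clean eimeriorinid sequence, such as Lankesterella, can come from a lizard that also has Hepatozoon, although the evidence is a handful of Podarcis cases. My grouping could therefore put carriers among the controls and blur any speed difference. I will code these males "eimeriorinid present, Hepatozoon undetermined" and check their frozen extracts by JM4_F/JM5_R melt-curve qPCR, beside a blank and a known positive. Amplification alone could be Lankesterella, so I need the Hepatozoon peak, near 81°C. With working controls, males showing it join the infected group, and the rest enter the model as "not detected".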